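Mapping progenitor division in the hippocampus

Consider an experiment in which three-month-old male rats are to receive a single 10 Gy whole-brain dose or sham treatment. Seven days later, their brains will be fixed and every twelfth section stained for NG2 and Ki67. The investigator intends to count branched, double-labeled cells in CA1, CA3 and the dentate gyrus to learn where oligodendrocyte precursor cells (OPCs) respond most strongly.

NG2 labeling in the adult male rat brain is not confined to OPCs. Dividing microglia can show it too, and most keep their branches. At this age, dose and interval, dividing microglia increase roughly eightfold. Dividing presumptive OPCs also increase, about two- to sixfold depending on region. If microglia make up more of the double-labeled population after irradiation, the map will overstate that real response.

Before processing the series, triple-label several brains per group for Ki67, NG2 and Iba1. Include each stain alone and a control lacking the NG2 primary. In confocal planes 0.5 µm apart, look for Iba1+ cytoplasm enclosing each Ki67+ nucleus. The proportion of NG2+/Ki67+ cells meeting this criterion is c, and in each subfield:

Corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham).

Where c is negligible in both groups, the pooled count stands. Where it is appreciable in either, begin by excluding Iba1+ cells, use further sections to test whether PDGFRα marks only the retained class, and map both dividing populations per cubic millimeter.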